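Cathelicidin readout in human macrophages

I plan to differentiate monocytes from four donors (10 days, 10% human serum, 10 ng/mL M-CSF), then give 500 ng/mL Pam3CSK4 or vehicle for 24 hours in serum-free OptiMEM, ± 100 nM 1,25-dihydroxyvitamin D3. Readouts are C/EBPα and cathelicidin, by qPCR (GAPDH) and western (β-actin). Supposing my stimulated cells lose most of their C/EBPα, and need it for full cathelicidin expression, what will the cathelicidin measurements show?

TLR2/1 stimulation can raise cathelicidin by helping macrophages convert 25-hydroxyvitamin D to the active hormone. Serum-free OptiMEM supplies essentially none of that precursor, and 100 nM 1,25-dihydroxyvitamin D3 bypasses the conversion, so this route should add little in either arm. On your premise, loss of C/EBPα will dominate.

Interferon-β can also suppress cathelicidin, but to account for the drop it would have to be made in quantity. Pam3CSK4 signals mainly through MyD88 and induces little interferon-β in human macrophages. Any small contribution would push in the same direction, leaving the prediction intact.

Expect Pam3CSK4 to lower cathelicidin relative to each donor's matched vehicle control. Vitamin D alone will give the highest expression, and adding Pam3CSK4 will blunt that induction, though probably not back to the untreated level. Pam3CSK4 alone will give the lowest. The decrease should be clearest by qPCR, with a smaller fall in the roughly 18 kDa hCAP18 band, best seen in the vitamin D pair because basal protein may be faint.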